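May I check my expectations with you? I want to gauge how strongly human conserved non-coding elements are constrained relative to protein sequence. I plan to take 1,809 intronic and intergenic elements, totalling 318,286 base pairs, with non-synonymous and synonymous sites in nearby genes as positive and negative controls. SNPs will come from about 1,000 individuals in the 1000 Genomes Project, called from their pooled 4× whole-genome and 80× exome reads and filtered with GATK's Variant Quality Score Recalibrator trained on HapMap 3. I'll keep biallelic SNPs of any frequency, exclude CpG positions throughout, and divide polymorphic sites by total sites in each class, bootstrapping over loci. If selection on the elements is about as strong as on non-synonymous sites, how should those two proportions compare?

The proportion of polymorphic sites depends on mutation rate, selection and the chance of detecting a variant. Equal selection gives equal proportions only if the other two also match.

Detection differs substantially here. Coding sites receive the 80× exome reads, whereas intronic and intergenic elements, apart from those beside capture targets, receive only 4×. At 80×, nearly every heterozygote is evident. At 4×, a heterozygote averages two reads carrying the alternative allele and has one or none about 40% of the time. Joint calling rescues alleles shared by many people but does little for singletons, and recalibration cannot restore variants that were never called.

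This matters because rare variants dominate the count in 1,000 people, especially under purifying selection. As a rough illustration, suppose that 55% of variants are singletons, of which low coverage recovers a quarter, and that it recovers 85% of the remainder. Only about half of the elements' variants would then be found, against nearly all coding variants. Synonymous sites cannot expose this loss because they share the deep coverage, and bootstrapping leaves it intact.

Mutation rates could also differ with base composition. However, excluding CpG positions removes the largest source of that variation, and the remainder is unlikely to approach twofold.

Under equal selection, the elements should therefore show a clearly lower polymorphic proportion, roughly half to two-thirds of the non-synonymous value, falsely suggesting stronger constraint. For a fair comparison, call and filter every class from the 4× whole-genome reads alone, check that callable sites have similar depth, and add nearby unconserved non-coding sequence as a reference. Restricting the analysis to alleles above about 1% frequency is a useful cross-check, although it discards much of the data. With detection matched, similar selection should give approximately equal proportions, both below the synonymous value.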